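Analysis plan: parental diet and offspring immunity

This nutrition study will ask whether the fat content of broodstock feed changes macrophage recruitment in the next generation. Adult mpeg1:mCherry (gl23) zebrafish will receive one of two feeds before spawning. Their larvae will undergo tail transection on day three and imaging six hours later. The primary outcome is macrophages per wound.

Because gl23 marks a subset of neutrophils, total red counts would overstate this outcome and could confuse a dietary effect on neutrophils with one on macrophages. We will therefore mate the adults to mpx:GFP (i114) fish and image dual-reporter offspring. Cells showing both colors throughout one outline in single slices will join green-only cells as neutrophils. Red-only cells, allowing green inclusions, will constitute the outcome. We provisionally anticipate double labeling in about one labeled cell in seven, but will measure it for each diet and apply no fixed correction.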